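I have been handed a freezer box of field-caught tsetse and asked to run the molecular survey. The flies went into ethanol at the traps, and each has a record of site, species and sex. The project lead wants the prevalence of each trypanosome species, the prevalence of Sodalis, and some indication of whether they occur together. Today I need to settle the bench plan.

A quick figure from whole flies would count some as infected when they had only drunk infected blood. That DNA reportedly lingers for up to eight days in the abdomen, spanning more than one feed, so choosing hungry-looking flies will not save me. Heads reportedly lose it within a day.

I will score wing fray for age, cut off each head with its proboscis using a fresh blade, and extract that alone. My instinct says I will lose T. brucei and Sodalis, since they mainly live elsewhere. But the head includes foregut and salivary ducts, and both turn up there alongside T. vivax and T. congolense. T. brucei can reach several percent, although gland dissection usually gives under 1%.

I will run ITS1 and Sodalis haemolysin PCRs, then regress each trypanosome on Sodalis status, sex, age and population with a logistic model. Since the clearance evidence is thin, I will keep the bodies and test some paired abdomens. My figures will be proxies that omit midgut-only infections and cannot prove transmissibility.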